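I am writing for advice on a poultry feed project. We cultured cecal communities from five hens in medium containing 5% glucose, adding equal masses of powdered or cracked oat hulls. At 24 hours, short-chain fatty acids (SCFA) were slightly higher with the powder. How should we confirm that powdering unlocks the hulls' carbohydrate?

Your medium already supplies abundant sugar, so extra hull carbohydrate may explain little. Even in 5% glucose, inert particles can modestly lift 24-hour SCFA, with finer ones lifting it further.

Repeat the incubation with washed beads matching both hull sizes, at several masses from 0 to 500 mg per 2 mL. Keep the glucose in every tube, since starvation would mask the response. Within each hen, compare the bead and hull size effects at similar surface area. Reports conflict, so establish whether your communities respond before crediting nutrition.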